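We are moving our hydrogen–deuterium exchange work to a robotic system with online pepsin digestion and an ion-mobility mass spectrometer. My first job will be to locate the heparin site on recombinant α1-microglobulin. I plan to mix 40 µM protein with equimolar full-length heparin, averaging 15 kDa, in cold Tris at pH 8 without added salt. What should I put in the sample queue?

Queue a sample with five proteins per chain, which here means 0.12 mg/mL heparin. An equimolar mixture can make the entire protein look protected and wreck peptide coverage. Even at two per chain, this protein shows widespread protection and loses peptides. At five, coverage is better and protection is localized, with 30-second uptake in the main regions down by roughly a third to a half.

Results vary between labs, so compare coverage and uptake at 5:1, 2:1 and 1:1 protein:heparin against free protein on your system. Make 5:1, labeled for 30 seconds, your lead condition.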